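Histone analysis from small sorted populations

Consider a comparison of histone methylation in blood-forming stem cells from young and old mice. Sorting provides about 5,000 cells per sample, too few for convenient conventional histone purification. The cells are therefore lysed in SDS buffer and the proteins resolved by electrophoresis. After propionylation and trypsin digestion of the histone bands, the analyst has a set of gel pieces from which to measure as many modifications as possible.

Peptides from these pieces should be labeled with a 5% stock of phenyl isocyanate (PIC) for 90 minutes. The familiar solution conditions, 1% for 60 minutes, leave an appreciable proportion of their N-termini unreacted. A peptide then appears in two forms, and its labeled peak may become too weak to measure. Consumption of PIC by gel carryover is a possible but untested explanation.

Begin with successive extractions in 50% and 100% acetonitrile, withholding the formic acid normally used because it hinders labeling. Reduce the pooled extract to under 3 µl and restore it to 9 µl with water. Then add 1 µl of 1 M triethylammonium bicarbonate to set the pH at 8.5.

PIC is an inhalation hazard and must be handled in a fume hood. Immediately before labeling, dilute 5 µl into 95 µl of acetonitrile. Combine 3 µl of this stock with the buffered peptides and allow 90 minutes at 37 °C. When scaling, maintain about 105 mM PIC, estimated as 92 × stock percentage × added volume ÷ total volume.

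Afterward, acidify with 8 µl of 1% trifluoroacetic acid, lower the acetonitrile content by dilution, and desalt. Labeling increases hydrophobicity, and a suitable initial gradient runs from 10% to 45% B in 50 minutes, with 80% acetonitrile and 0.1% formic acid as B.

These conditions originate in one laboratory and change two variables together, so longer incubation cannot be presumed sufficient by itself. Verify them on surplus gel-processed histones. Specify N-terminal PIC (+119.0371 Da) as variable, since a fixed setting excludes failures, and divide labeled area by combined labeled and unlabeled area for several prominent peptides. Differences in ionization and losses of short unlabeled peptides make this ratio comparative only. Low values call for checking pH and reagent age before varying concentration and time independently.

Cell number still limits coverage. Many common marks are accessible from about 1,000 cells, whereas complete analysis of the peptide bearing H3K27 and H3K36 requires around 100,000.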